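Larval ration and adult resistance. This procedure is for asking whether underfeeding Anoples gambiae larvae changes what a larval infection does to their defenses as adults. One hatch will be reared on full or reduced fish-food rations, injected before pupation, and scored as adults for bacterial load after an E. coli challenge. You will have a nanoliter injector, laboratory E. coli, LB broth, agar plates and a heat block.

1. Within each ration, assign larvae to live E. coli, sterile LB or no injection. Using live cells is the choice that matters most. In Anopheles gambiae they reduce adult loads after challenge by roughly 60–80%, while heat-killed cells do almost nothing. With heated cells alone, there might be no effect for diet to alter, and you could wrongly decide that ration is irrelevant.

2. If you want a heat-killed group, add it as a fourth treatment, using the same culture held at 95°C for 10 minutes. The failure of this preparation is known for one colony at one dose, so running it beside the live culture shows how it behaves under your rearing conditions.

3. Inject early fourth-instar larvae in the mesothorax with 69 nL of live E. coli in LB, about 34,000 colony-forming units. This stage and dose give an effect that lasts into adulthood. Give the other injected groups the same volume, so that wounding is matched.

4. Rear the groups separately and challenge adults at five days old by injecting live E. coli into the thorax. Count age from emergence, because underfed larvae develop more slowly.

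5. After 24 hours, homogenize each adult, plate dilutions and count the colonies that grow. Record sex, because males and females can respond differently.

6. Within each sex and ration, compare the live group with the untreated and broth groups. Then compare the size of that reduction between rations. This separates an effect of diet on the response to larval infection from an effect of diet on loads in general.

7. Choose your terms to fit the evidence. Live bacteria can carry over into adults, so "priming" requires showing that immunity returned to rest before the challenge. Report a reduction as immune activation across life stages, and judge the role of diet from the live-injected groups.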